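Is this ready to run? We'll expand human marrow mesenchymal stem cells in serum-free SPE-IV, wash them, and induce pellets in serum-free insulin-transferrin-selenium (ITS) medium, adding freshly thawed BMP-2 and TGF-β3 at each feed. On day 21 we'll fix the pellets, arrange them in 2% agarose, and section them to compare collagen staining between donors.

Growth factor decay in stored medium is the usual concern, but your fresh additions cover that.

I did pause at the transfer into a gel. A sparse medium that supports clustered cells may stop being enough when they must live apart, possibly because they lose contact and anchorage. Cells like yours can die when dispersed in agarose in ITS medium, although chondrocytes survive, which is why such cultures get 5% SPE-IV throughout induction.

That problem requires living cells in the gel. Yours spend the whole induction in pellets and are already fixed when they meet the agarose, which merely holds them for cutting. Go ahead with your ordinary pellet medium, without SPE-IV, and embed as planned.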